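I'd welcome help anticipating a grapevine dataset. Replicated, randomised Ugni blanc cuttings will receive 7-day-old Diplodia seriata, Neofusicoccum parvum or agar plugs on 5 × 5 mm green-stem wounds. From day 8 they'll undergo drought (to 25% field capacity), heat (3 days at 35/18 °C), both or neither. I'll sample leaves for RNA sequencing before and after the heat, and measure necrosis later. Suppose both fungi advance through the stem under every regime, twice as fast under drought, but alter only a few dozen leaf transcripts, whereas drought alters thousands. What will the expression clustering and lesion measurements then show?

Your two readouts sample different tissues, so a fungus can do considerable damage in the stem while barely registering in a leaf. Thousands of drought-responsive transcripts against a few dozen fungal ones is roughly a hundredfold difference in number. With comparable fold changes, each fungal gene would need about ten times the log change to contribute as much variance overall. Stem girdling could cause a large leaf response by cutting off water, but your few dozen transcripts suggest that hasn't happened at sampling.

Timing matters a little for the lesions. All plants share about a week of infection before watering diverges, and pots take roughly several more days to dry. At an illustrative 1 mm per day, ten shared days followed by twenty at the normal or doubled rate give 30 versus 50 mm of extension, a ratio of about 1.7. The original 5 mm wound narrows the ratio slightly further. The difference could also be compressed if lesions ran out of stem, but that would require them to approach the whole shoot length, which is unlikely for lesions of a few centimetres.

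I would expect the leaf samples to cluster mainly by water regime once drought has taken hold, with D. seriata, N. parvum and agar controls intermingled within each group. Heat will probably add a separation after treatment, although your assumptions don't fix its size, and plants awaiting heat should sit with their unheated counterparts. The fungal transcripts should emerge in direct comparisons with agar controls within each regime and date, without forming major clusters.

The stems should show clear necrosis from both fungi beyond the agar wound response, with the longest lesions under drought, with or without heat, probably somewhat less than twice the watered length. The absence of clustering by fungus would therefore reflect a weak leaf response to a successful, drought-aggravated stem infection.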